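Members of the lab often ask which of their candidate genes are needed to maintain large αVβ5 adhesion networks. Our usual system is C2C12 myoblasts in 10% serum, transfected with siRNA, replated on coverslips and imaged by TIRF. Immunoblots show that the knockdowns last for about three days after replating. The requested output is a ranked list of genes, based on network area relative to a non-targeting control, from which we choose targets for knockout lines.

1. Replate onto fibrillar collagen I. On vitronectin, large networks take about ten days, so even controls would lack them while knockdown lasts, making the ranking meaningless.
2. Combine eight parts rat-tail collagen I (3–4 mg/mL) with one part each of 10× DMEM and 10× reconstitution buffer (final 26 mM bicarbonate, 20 mM HEPES, pH 7.4). Work on ice to delay gelling.
3. Centrifuge for 3 minutes at 9,000 g and 4 °C, then smear onto cold coverslips. Thick films put cells beyond TIRF's reach.
4. Give them 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂ to form fibrils. Keep them wet, seed, and fix 48–72 hours later.
5. Outline interconnected αV and stonin1 signal lacking paxillin, and divide mean area per cell by the control value. Record clathrin separately, because most network area has none and losing plaques need not mean losing networks.
6. Include β5 siRNA, which should leave stonin1 diffuse.
7. Before screening, check controls on both coatings at 24, 48 and 72 hours, since the timing evidence is limited.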